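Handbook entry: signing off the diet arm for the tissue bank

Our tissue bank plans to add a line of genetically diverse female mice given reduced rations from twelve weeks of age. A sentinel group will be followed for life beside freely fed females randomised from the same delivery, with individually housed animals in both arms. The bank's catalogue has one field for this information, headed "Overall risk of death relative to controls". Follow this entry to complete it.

A hasty sign-off could wrongly withhold this number, citing cohort disagreements over restriction. Those arise when the benefit is apportioned between Gompertz slope and baseline to judge aging rate. The catalogue asks only for overall risk, which can agree even when those parameters do not.

1. Count time from diet assignment, so both arms start level.
2. Draw Kaplan–Meier curves, so users can see the survival experience.
3. Fit a Cox model against the concurrent controls, because it estimates the requested ratio.
4. Enter that ratio and its confidence interval, and sign off.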